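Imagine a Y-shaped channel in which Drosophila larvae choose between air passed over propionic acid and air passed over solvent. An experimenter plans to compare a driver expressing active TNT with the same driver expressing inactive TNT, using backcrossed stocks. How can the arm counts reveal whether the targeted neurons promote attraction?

Each run gives P = (O − S)/(O + S), where O and S count the odor and solvent arms. Assume, for illustration, that losses add. Let B be background preference, d, a and i the losses associated with the driver, active and inactive stocks, and s the loss from silencing.

| Genotype | Expected P |
|---|---|
| Driver, active | B − d − a − s |
| Driver, inactive | B − d − i |
| Active alone | B − a |
| Inactive alone | B − i |

The planned difference equals s + a − i, which can be positive without silencing. A nonzero a is only a possibility, but backcrossed TNT controls on w1118 can show reduced attraction on plates at 1% propionic acid, so this channel warrants checking. Comparison with active alone gives s + d, cancelling a. Each comparison thus removes a term that the other retains.

Check the three controls against the background strain. Keep the dose if they match; otherwise try higher ones, taking the lowest that clearly attracts all three. Run all four genotypes together, and accept a contribution at that dose only if ANOVA with post-hoc tests supports both reductions.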